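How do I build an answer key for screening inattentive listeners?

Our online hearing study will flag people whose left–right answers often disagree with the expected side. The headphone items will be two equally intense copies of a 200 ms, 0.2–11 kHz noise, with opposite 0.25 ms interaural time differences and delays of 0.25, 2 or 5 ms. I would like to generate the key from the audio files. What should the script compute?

Best answer: Most people would pick the louder ear in one low band, say around 600 Hz. At your 2 ms delay, that selects the lag while listeners mostly hear the lead, so you would flag attentive people.

Compute level differences across all frequencies instead. They consistently favor the lag at 0.25 ms, matching what people report, but alternate at your other delays.

For those items, use interaural time differences (ITDs) weighted toward envelope rises, since unweighted overlap ITDs sit near zero. Split each channel into 64 gammatone bands over 0.2–1.5 kHz, take Hilbert envelopes and phases, and divide interaural phase difference by 2πf, where f is the band's frequency. Standardize each envelope's derivative within the overlap to get z, then multiply the ears' weights, 1/(1+exp(−z)). Average the weighted ITD histograms over bands and 100 tokens, and read the direction from their shift and skew.

Key the 0.25 ms items to the lag and the others to the lead, and allow some disagreement, because attentive listeners won't choose the lead every time.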